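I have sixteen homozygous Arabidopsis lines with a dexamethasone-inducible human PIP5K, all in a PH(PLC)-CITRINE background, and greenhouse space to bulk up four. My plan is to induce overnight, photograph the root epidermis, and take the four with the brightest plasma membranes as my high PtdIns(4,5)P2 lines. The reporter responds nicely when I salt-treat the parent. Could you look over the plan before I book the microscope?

Book a phosphorimager first, and put all sixteen lines through it. PH(PLC)-CITRINE can remain in the root cytosol while this kinase raises PtdIns(4,5)P2 enormously, so picking bright membranes could cost you your strongest lines. The salt response does not prove that the reporter detects the kinase's product.

For each line and the parent, set up induced and mock groups, each with at least three replicates of three six-day-old seedlings. Give every sample 10 µCi of ³²P-orthophosphate for roughly 20 hours, then extract the lipids and run thin-layer plates. If you cannot use isotopes, find a collaborator or use phosphoinositide mass spectrometry.

Divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid. Work out induced/mock changes in each fraction and in PtdInsP2/PtdInsP. Choose four lines that resemble the parent when uninduced and reproducibly exceed its response in both PtdInsP2 and the ratio. A doubling is a reasonable but untested threshold.

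Use the microscope afterward to look for PH(FAPP1), in another color, leaving the membrane. That supports PtdIns4P consumption, although it cannot rank your lines.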